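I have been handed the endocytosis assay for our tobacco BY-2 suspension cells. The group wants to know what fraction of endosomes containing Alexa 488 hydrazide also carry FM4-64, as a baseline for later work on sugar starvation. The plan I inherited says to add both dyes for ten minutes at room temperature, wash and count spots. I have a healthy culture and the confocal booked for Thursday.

My count assumes that both dyes are at the membrane when a vesicle forms. But these cells have walls, which may delay one dye more than the other. Ten warm minutes could make a shared route look little more than half shared.

I need uptake paused while both dyes soak through. I will chill the cells for ten minutes, then give 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice. Neither can wait until warming, or the head start returns. After an ice-cold wash, I will confirm that there are no internal puncta, chase for about 40 minutes at room temperature, and divide double-labelled spots by all Alexa-positive spots in each cell.

A warm-loaded sample will get the same chase. Mismatch that disappears with cold loading is probably a staining or detection effect. If it stays, I will load longer until overlap levels off, then check sensitivity.

These timings come from Chara and the wall explanation is unproven, so Thursday goes to testing loading times and recovery from cold.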